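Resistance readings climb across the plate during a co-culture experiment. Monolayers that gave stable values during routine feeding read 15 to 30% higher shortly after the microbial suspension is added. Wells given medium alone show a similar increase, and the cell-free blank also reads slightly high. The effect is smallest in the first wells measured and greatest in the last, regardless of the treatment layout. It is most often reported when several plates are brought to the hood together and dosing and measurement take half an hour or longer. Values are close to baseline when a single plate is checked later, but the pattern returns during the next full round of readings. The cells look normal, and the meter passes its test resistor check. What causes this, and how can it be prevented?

The plates are almost certainly cooling in the hood. Medium resistance rises by roughly 2% for each degree lost, and monolayer resistance rises too, so a drift from 37°C towards room temperature can explain the whole increase. That is why it follows reading order, affects controls and blanks, and disappears when one plate is read promptly.

To confirm it, read an untreated well straight from the incubator, again after 30 minutes in the hood, and once more after rewarming. It should rise and then recover. Loss of CO2 can contribute, so if drift persists on a warm plate and the medium turns pinker, add 10 to 25 mM HEPES to all groups.

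Bring out one plate at a time, keep it on a 37°C warming surface, and aim to finish within five minutes. Prewarm the suspensions and electrode rinse, stagger dosing between plates, and allow 20 to 30 minutes in the incubator before the first reading after dosing. Spread controls across the plate and reread the first well at the end, looking for agreement within about 5%. If warming is impractical, equilibrate every plate to the same temperature, including at baseline.

Blank subtraction will not rescue the existing data, because it misses the monolayer's own temperature response. Compare treated wells with controls read at nearly the same time, and repeat experiments where treatment was confounded with reading order.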